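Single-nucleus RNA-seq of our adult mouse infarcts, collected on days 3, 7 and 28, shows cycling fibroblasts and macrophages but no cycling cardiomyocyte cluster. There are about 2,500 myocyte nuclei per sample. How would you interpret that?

That is the expected result, because adult cardiomyocytes rarely cycle, even after infarction. If 0.01 to 0.1% were cycling, you would capture roughly zero to three per sample, too few to cluster. The cycling fibroblasts and macrophages show that your assay detects the program.

- Check individual myocyte nuclei for coexpression of Mki67, Top2a and Anln, excluding doublets and ambient RNA. Even convincing candidates may be becoming polyploid.
- Look for a border zone population expressing Nppa, Nppb, Ankrd1 and Xirp2 to confirm that you sampled the injured myocytes.

I'd report that no cycling cardiomyocyte population was detected on these days at this sample size and carry on. If rare events matter, continuous EdU labeling with PCM1 staining is a better investment than more sequencing. Cover weeks two and three, since myocyte DNA synthesis can peak around days 12 to 15 after permanent ligation, though timing may vary by strain.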